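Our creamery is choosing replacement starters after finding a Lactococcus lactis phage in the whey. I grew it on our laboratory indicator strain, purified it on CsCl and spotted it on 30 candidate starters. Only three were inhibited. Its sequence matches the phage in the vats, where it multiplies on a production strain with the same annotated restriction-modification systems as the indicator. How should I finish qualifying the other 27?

Spot patterns arise when particles made in one strain meet the receptors and defences of another, so they depend partly on the maker. Your particles came from the indicator, whereas your starters will face particles from the production strain. Such a switch can change coverage severalfold, even from about 10% to 70%, despite identical sequences, CsCl purification and matching annotations. That scale rests on limited Vibrio evidence, so measure it in your starters.

Above all, regrow the plaque-purified phage on the production strain and the indicator. Spot both stocks at equal titre in triplicate, noting clear, turbid and absent zones. Compare them by Dice similarity, which is twice the shared positives divided by the sum of both positive counts. Shortlist starters that resist both.

Where the stocks disagree, purify, retest and sequence them to check for inhibitors, mutations and prophages. Confirm replication with dilutions, dividing each titre by that on a common reference strain. Then swap hosts to test reversibility. Methylation remains only a candidate explanation until you compare the native DNA.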